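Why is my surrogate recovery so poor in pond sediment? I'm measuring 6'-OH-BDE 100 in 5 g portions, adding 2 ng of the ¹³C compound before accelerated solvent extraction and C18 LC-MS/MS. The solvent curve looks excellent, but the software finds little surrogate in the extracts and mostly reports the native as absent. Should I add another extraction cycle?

Look just ahead of your integration window first. Both native and surrogate transform into an unidentified, earlier-eluting OH-pentaBDE, especially during accelerated solvent extraction, so a window based on solvent standards misses some of each. Find the pair in every injection's ¹³C channel, since matrix moves retention times. Accept native peaks that coelute with these and show the confirmation transition. Then divide native parent-plus-product area by labeled parent-plus-product area, reprocessing standards and blanks identically. Recalculate recovery from the sums, flag product-only hits and check native spikes, because some bias may remain.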